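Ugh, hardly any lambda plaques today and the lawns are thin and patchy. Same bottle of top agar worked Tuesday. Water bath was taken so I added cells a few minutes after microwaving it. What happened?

The top agar was almost certainly too hot and killed most of your cells. A bottle can stay above 70 °C for quite a while after microwaving. The few survivors give a thin, patchy lawn, and lambda can't form visible plaques without a good one. Since the bottle worked Tuesday, the agar itself is probably fine.

For the repeat, melt it completely, dispense 3 mL portions and hold them at 47 to 50 °C for 10 to 15 minutes. If the bath is taken again, use a heat block or a beaker of warm water with a thermometer, topping it up as needed. Small tubes cool much faster than a bottle.

Let the phage adsorb to 100 µL of cells for 15 to 20 minutes at 37 °C, ideally using cells grown with 0.2% maltose and resuspended in 10 mM MgSO4. Then add the agar, mix briefly and pour straight onto prewarmed plates so it doesn't set in lumps.

Pour one plate with cells and no phage too. If that lawn is still poor with properly cooled agar, suspect the culture and start a fresh one from a colony. If the lawn is good but plaques remain scarce, remake the dilutions and retiter the stock.

Don't use today's counts. Your phage stock never saw the heat, so you should only have lost a day.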